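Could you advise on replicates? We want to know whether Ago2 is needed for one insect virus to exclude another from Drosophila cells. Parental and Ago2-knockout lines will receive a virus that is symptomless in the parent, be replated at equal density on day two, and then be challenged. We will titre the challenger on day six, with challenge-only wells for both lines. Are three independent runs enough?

The number depends on what those titres measure, and you are carrying an exposure tolerated by one kind of cell over to another. When a treatment exceeds what cells can bear, their decline is easily scored as its intended effect. Stem-cell-derived brain vessel cells, for unknown reasons, are lost at inflammatory doses routine for other vessel cultures, so an activation experiment ends up measuring holes.

Your knockout lacks antiviral RNA interference. In mosquito cells with that defect, a benign virus can turn destructive, which probably explains their apparently powerful exclusion. I can only suspect this in fly cells, but it would keep challenger titres low even if true exclusion had vanished. Extra runs would make you more confident of a wrong answer.

Spend the first plates on the first virus alone, in both lines, through day six. Inspect them daily and express MTT viability as a percentage of each line's mock. Equal replating misses damage that starts afterwards, and challenge-only wells never meet the first virus. If both lines stay comparably healthy, start with three runs and adjust for their spread. If the knockout suffers more, no number of repeats will show that Ago2 is dispensable, so report exclusion beside viability and call its role unresolved.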